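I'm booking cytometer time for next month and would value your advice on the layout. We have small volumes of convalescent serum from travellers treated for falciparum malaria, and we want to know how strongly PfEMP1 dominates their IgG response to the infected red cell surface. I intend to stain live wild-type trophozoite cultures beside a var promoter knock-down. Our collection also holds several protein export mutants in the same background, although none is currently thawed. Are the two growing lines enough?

Check those mutants for an SBP1 knockout, and thaw it if you find one. It blocks PfEMP1 delivery to the surface, whereas the knock-down seems to let some through. Your present layout could understate PfEMP1's contribution by 10–20 percentage points.

Failing that, make a baseline by treating intact knock-down cells with TPCK-treated trypsin (10 µg/mL in PBS, 37 °C, 15 minutes), followed by inhibitor and washing. Include treated wild type and mock aliquots of both. Resist using more enzyme, since RIFINs, reportedly spared here, are lost at 1 mg/mL.

Run stage-matched preparations together with serum at 1:10. Correct geometric means for uninfected cells, exclude sera not exceeding the naive mean plus three standard deviations on mock wild type, and deduct each preparation's naive mean. Then **PfEMP1 share = (mock wild type − baseline)/mock wild type.**

Equivalence between the two baselines rests on little evidence. Before spending scarce samples, check that binding levels off across 0, 5 and 10 µg/mL and that RIFIN and STEVOR remain on blots. Trypsin will miss resistant PfEMP1, and either baseline may lack additional antigens.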